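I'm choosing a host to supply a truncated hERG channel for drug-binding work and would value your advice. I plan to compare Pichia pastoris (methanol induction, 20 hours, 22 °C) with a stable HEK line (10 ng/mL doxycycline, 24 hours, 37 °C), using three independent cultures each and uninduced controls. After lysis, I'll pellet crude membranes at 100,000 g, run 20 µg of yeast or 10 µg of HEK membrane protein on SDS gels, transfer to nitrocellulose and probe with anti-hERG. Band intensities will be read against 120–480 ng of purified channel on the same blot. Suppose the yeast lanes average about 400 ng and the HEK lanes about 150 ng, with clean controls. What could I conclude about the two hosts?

Your blot measures denatured hERG polypeptide, whereas drug binding requires folded tetramers. A crude 100,000 g pellet contains ER-retained, unassembled and aggregated channel as well as good material, and all of it can contribute to the band. Uninduced controls establish the band's identity but say nothing about folding.

Whether that could change your choice depends on the margin. Correcting for loading, yeast gives 400 ng per 20 µg, or 20 µg per milligram of membrane protein. HEK gives 150 ng per 10 µg, or 15 µg per milligram. The yeast advantage is only about 1.3-fold, which is close to ordinary blot variability.

HEK would therefore come out ahead if its folded fraction were more than a third higher. For illustration, 20% folded in yeast and 50% in HEK would give 4 and 7.5 µg of usable channel per milligram. Differences that large are quite plausible, because hERG folds inefficiently and these hosts differ in chaperones, sterols and growth temperature.

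You could conclude that both hosts make similar amounts of the polypeptide per milligram of membrane protein, but not which supplies more usable channel. Run saturation binding with tritiated dofetilide or astemizole on both sets of membranes, using excess unlabelled blocker and uninduced membranes to define background. Choose the host with the expected affinity and the better yield of binding sites, taking membrane recovery per litre and cost into account.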